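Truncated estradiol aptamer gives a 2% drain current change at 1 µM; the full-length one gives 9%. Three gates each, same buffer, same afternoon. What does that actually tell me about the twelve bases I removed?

It suggests those twelve bases help produce signal on your gate, but it doesn't show that they bind estradiol. Provided the gap clearly exceeds the scatter between gates, there are three main explanations:

- The truncation weakened binding, by removing part of the pocket or a stem that stabilizes it.
- Binding survived, but the shorter strand moves less charge or rearranges less, perhaps because it already sits in its binding shape.
- The shorter strand packs differently, perhaps too densely to fold.

The 2% may also be no specific response at all, so compare it with a solvent blank and a scrambled strand.

The most useful next experiment is to titrate both from about 1 nM to 5 µM at constant solvent content and temperature. A curve shifted to higher concentrations points to lost affinity, while a similar midpoint with a lower plateau points to transduction or coverage. Ruthenium hexammine chronocoulometry will check coverage once you correct for strand length. If neither curve saturates, compare binding in solution by ITC or thermophoresis. If affinity and coverage match, retest both at about 18 and 37 °C, since temperature alters the unbound fold and might change which responds better.

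Meanwhile, keep the full-length aptamer for sensing and compare the predicted folds. If the cut broke a closing stem, try restoring two or three base pairs.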